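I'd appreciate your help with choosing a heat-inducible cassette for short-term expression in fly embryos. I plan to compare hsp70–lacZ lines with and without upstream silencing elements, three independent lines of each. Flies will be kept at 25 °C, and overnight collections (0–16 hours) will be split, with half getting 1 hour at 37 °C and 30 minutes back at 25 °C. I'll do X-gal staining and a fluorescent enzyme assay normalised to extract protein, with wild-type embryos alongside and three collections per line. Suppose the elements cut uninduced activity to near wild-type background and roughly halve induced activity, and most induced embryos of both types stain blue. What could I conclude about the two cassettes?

Let's first ask whether we are measuring induction in dying embryos. The youngest embryos are heat-sensitive and respond poorly before zygotic transcription gets going, but they make up roughly a sixth of an evenly laid 0–16 hour collection. Older embryos generally tolerate an hour at 37 °C. To create a twofold difference, damage would have to fall much more heavily on one cassette's lines. Both get the same treatment, and most embryos of both types make active enzyme, so that is unlikely.

Could insertion sites explain it? They can certainly shift expression twofold, but a consistent pattern across three independent lines per cassette points to the elements. We should simply treat the halving as approximate.

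Then we look at the baseline. Wild-type embryos show us endogenous activity and assay background. If the silenced lines sit near that floor, we can say that leak is very low, but dividing by the tiny remainder would give an unreliable fold induction.

We can therefore conclude that the elements strongly suppress basal expression while leaving the cassette heat-inducible in most embryos, at about half the output under this protocol. Blue staining shows that induction is widespread among embryos, though it doesn't establish equal expression in every cell. We would choose the silenced cassette when leak matters, as with a product that disturbs development, and the plain one when maximum output matters and some leak is harmless.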